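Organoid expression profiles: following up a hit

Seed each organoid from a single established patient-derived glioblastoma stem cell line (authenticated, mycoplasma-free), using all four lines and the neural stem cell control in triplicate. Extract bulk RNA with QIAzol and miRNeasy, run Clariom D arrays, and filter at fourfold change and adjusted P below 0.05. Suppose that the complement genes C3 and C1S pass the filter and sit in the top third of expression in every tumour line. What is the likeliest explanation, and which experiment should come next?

The likeliest explanation is that the glioblastoma cells themselves transcribe C3 and C1S, at higher levels than the neural stem cells if the fold change is upward. Astrocytes can make both proteins, so this is a reasonable finding in a glial tumour.

Macrophages and microglia also express complement genes, and bulk RNA does not identify the source. Could immune cells from the original tumours account for the signal? They would have to survive line establishment and repeated passage in stem cell medium, then remain numerous enough to put both transcripts in the top third in all four lines. These cells divide little under such conditions, and even ten passages at a one-in-three split would dilute a nondividing population roughly 60,000-fold. Carryover is credible in organoids made from fresh tumour pieces, but it cannot reasonably explain this result in established lines.

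The next experiment is to find out whether the transcripts yield secreted protein. Grow fresh organoids from all four lines and the control, confirm the difference by RT-qPCR, and measure C3 and C1s in serum-free conditioned medium by ELISA, normalised to viable cell number. If secretion is raised, follow with knockdown of each gene to test its contribution to growth or invasion. The reading that holds is complement expression by the tumour cells themselves.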